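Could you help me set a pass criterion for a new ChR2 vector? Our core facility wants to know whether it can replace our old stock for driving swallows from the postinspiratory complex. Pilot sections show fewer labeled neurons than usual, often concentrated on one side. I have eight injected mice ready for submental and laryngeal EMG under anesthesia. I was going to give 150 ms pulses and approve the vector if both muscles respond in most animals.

That criterion could pass a vector that never evokes a swallow. With labeling like yours, both muscles may fire, but with the larynx peaking first and activity lasting only while the light is on. A single pulse length would also hide the dependence on duration.

Start by giving each mouse water to establish its normal sequence. Then deliver 25 pulses at each of five lengths from 40 to 200 ms, spread over the breathing cycle. Subtract submental from laryngeal peak time on every trial, and fit burst duration against pulse length for each mouse and pattern.

Credit the vector only for responses with a positive lag and a roughly flat fit that continue beyond short pulses, even if they are smaller than water swallows. Tally reversed, pulse-confined responses that lengthen with the light as atypical mixed responses. Keep separate tallies for mainly laryngeal activity and no response, and mark doubtful trials.

Finally, have someone who has not seen the recordings count cells on each side. The evidence for this pattern is limited, and it is unclear whether low numbers or imbalance is responsible, so avoid a cell-count cutoff. Lighting one side versus both in well-labeled mice would help you find out.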